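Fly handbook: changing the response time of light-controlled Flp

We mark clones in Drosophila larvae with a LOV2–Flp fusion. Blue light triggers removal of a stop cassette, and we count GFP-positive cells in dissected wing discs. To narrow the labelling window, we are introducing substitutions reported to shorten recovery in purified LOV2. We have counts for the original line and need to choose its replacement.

1. Make several variants and expect more labelling in darkness. Recovery mutations, fast or slow, often damage the switch itself.
2. Rear each beside the parent for equal times, lit and unlit. Reject leaky or unresponsive lines first, because unwanted excisions accumulate throughout development.
3. Compare survivors with the parent while lengthening the gaps between flashes. A faster line should fall behind, but its gain may be far smaller than in purified LOV2.

Evidence for this is limited and varies between labs, so let your own unlit larvae decide.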